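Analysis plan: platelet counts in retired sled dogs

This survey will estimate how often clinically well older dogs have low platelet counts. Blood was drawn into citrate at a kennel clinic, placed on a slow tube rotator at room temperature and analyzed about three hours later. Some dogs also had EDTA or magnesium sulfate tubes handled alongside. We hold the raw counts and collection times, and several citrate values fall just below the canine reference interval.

Mildly low results will remain unclassified, since they may well represent normal counts. In human citrate blood, continuous rotation promotes clumping and roughly doubles three-hour losses to around 30%, exceeding the customary 10–20% allowance. Rotation costs otherwise stable magnesium sulfate samples about as much, but scarcely affects EDTA.

We will therefore prefer clump-free EDTA results and calculate raw citrate count × 1.1 / 0.70 only as a sensitivity analysis. That factor is unverified in dogs, so we will check rotated and stationary tubes against their own baselines and resample flagged animals for immediate counting.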